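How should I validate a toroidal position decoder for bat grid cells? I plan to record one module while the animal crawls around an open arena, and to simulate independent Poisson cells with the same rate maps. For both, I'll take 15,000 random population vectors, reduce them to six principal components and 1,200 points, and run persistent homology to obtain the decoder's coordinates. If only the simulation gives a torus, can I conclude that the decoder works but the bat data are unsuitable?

Not from random draws alone. In foraging rats, random time points give a far weaker torus than the most active vectors, perhaps because high activity catches oscillation peaks with more regular patterns. Non-oscillating Poisson cells go the other way, so your design could flatter the simulation. Bats may differ from rats, so check.

Process the recording and simulation identically, using the 15,000 most active vectors and then a few random sets of 15,000. Score H1 and H2 separately against an ideal torus, requiring both to match. Does the ranking or verdict move beyond the scatter among draws? If so, start by trying both selections on every dataset as the main validation, with about 20 draws and simulation runs.

Also simulate cells whose rates share one rectified sum of cosines, scaled to preserve mean rate. These respond to selection as rat recordings do, and match them better on the most active vectors.

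If your conclusion survives both selections, keep one and mention the check. Otherwise, report the decoder's performance under each.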